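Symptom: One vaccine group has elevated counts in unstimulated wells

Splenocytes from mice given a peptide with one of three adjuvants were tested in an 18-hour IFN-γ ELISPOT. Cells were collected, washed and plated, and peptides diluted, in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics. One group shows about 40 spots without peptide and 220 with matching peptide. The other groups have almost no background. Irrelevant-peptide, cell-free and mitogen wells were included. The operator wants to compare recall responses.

Ranking the groups by raw counts would credit the peptide with spots that appear without it, overstating this group's recall response.

Background confined to one group sometimes comes from a proprietary serum-free medium, whose proteins or other additives may stimulate cells primed by a particular immunization. That possibility calls for running the same cells alongside base RPMI. Here, the cells and peptides have been in protein-free base RPMI throughout, so there is no proprietary supplement to remove. Proceed with the ordinary analysis.

1. Inspect the well images. Confirm that the counted objects are true spots, and that the cell-free wells are blank, since debris and reagent precipitates can mislead the reader.
2. Check the viability records and mitogen wells for each mouse, so that unhealthy cells are not scored as weak responders.
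3. Apply the same counting settings to all groups, and average the replicate wells for each animal and condition.
4. Compare irrelevant-peptide wells with no-peptide wells. They should be similar. If they differ markedly, examine the peptide stocks and solvent before claiming specificity.
5. Subtract each animal's own no-peptide mean from its matching-peptide mean. Counts of 220 and 40 give 180 specific spots per well. Avoid a pooled plate background, which would undercorrect this group and overcorrect the others.
6. Multiply by one million divided by the number of cells per well. With 400,000 cells, 180 spots becomes 450 per million splenocytes.
7. Compare the adjuvants using the planned statistical test, treating each mouse as one observation.
8. Report the unstimulated counts beside the corrected responses.

Describe the elevated background as IFN-γ secretion without added peptide. It is consistent with activation carried over from the animal, although spot counts alone do not prove that. The recall comparison can go ahead from the existing plate.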